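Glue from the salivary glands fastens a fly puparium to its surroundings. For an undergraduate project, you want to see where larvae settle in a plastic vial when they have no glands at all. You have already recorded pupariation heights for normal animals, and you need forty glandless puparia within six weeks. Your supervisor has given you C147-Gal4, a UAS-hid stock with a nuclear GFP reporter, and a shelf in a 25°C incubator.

**How many C147 crosses will supply forty puparia?**

Probably no number will. Like AB1, T155 and 34B, this driver yields no surviving larvae with hid. Killing outside the glands is the likely explanation.

**Which replacement lets glandless animals pupariate?**

Order GawB-derived hsp70-Gal4 and never heat-shock it. Uninduced, it drives expression in the glands throughout larval life, with none detected elsewhere.

**What else does success require?**

Keep everything below 30°C, since heat can switch hid on everywhere, and supply freshly mixed, moist yeast paste. The evidence is qualitative, so verify missing glands and count puparia before scaling up.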